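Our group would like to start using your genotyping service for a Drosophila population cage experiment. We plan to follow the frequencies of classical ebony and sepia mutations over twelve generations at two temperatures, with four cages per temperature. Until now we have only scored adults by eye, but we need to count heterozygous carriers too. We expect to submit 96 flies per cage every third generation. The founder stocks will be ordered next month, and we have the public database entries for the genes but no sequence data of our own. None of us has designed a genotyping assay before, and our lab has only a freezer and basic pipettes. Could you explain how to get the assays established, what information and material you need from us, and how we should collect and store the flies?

We can design and validate the assays for you. Before ordering, send us the proposed stock numbers and allele names, because database gene entries may not identify your exact mutations. For ebony, we suggest e^11, whose roughly 500 bp deletion makes carriers easy to identify. The insertion listed for the common e^1 allele may not show up by PCR. Stocks may differ, so we will check yours.

When the stocks arrive, send ten flies from each, including wild type, then ten F1 offspring from each mutant crossed to wild type as known heterozygotes. We will sequence the founders and design PCR assays, using linked markers if necessary. Allow roughly six to eight weeks before starting the cages.

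Sample randomly, regardless of appearance, after egg laying, and include generation zero. Freeze the flies, transfer one per well into 96-well plates with 100 µl of 95% ethanol, cap tightly and store at −20°C. Label plates by cage, temperature and generation, keep spare flies, and arrange ethanol shipping with us.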